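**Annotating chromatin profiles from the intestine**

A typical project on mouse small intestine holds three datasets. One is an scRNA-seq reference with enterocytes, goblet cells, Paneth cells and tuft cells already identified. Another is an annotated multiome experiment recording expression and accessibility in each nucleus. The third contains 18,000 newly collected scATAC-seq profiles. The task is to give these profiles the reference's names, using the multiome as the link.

A quick transfer on peaks risks misnaming cells that gene activity would identify correctly. Peaks preserve enhancers, but each is observed so rarely per cell that aggregation seems the better bargain.

Score every gene by its fragments, including 2 kb upstream, with matching intervals and normalization for multiome and query. Retain the multiome as the bridge, calculate its ATAC reduction from these scores in Seurat, and project the query there for transfer.

Evidence remains limited, and deeper data might favour peaks. Check by predicting withheld multiome cells both ways and averaging the error rates across types.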